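Fly larvae that sit contentedly in food laced with *Erwinia* bacteria appear not to mind the contamination. That reading is wrong: rest the same food on nutrient agar instead of plain agarose, and they leave. The bacteria probably require extra nourishment to produce their deterrent. A setup simplified for good reasons can thus suppress the very activity under study.

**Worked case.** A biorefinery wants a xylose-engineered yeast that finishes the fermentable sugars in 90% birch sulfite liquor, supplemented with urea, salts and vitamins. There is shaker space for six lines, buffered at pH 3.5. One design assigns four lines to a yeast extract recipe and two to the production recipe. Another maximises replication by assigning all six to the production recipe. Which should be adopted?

The uniform design stakes everything on one frugal medium. Where supporting nutrients are scarce, cells may do only part of what they are capable of, and replicates simply repeat the omission.

The production recipe resembles the agarose, the yeast the bacteria, and xylose use the absent deterrent. Cultures can level off before reaching xylose, their last substrate, and transfers then probably reward only endurance and early growth. Six tolerant lines that all leave xylose would suggest, wrongly, that the goal is out of reach. One difference affects the remedy: the larval assay can stay on rich agar, whereas the yeast must eventually work in the cheap medium.

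Adopt the split design, although its exact ratio is untested. Use 10 g/L yeast extract so that cultures can grow dense and enter the xylose phase. Restart every passage at OD600 0.1 or less, and branch any mineral line into extract if it keeps stalling with xylose remaining. Then screen isolates from all six in concentrated production medium. Some extract-evolved yeast consume xylose there while others barely grow, so choose on residual xylose and final biomass before considering lag.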